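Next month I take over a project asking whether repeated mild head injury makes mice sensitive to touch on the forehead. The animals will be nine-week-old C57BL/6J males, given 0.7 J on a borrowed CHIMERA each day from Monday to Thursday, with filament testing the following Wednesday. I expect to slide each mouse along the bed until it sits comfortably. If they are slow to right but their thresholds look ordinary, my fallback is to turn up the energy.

Thinking this through, I cannot let a comfortable fit decide where the piston lands. Sliding a mouse by about 5 mm could move the hit from bregma, where I should see thresholds fall by roughly 0.8 g, to a forward spot where they stay near sham. I would get no warning from recovery, since the mice take close to a minute longer to right in either case. My fallback would then add injury without addressing the aim.

Instead, I will line up every head by external landmarks, with the midline impact centered on bregma. I will put ink on the piston and record the mark at each of the four sessions. Shams will get matching isoflurane. On Wednesday, six days after the last hit, a coworker will code the cages so that I measure periorbital von Frey thresholds blind, and that comparison with sham will answer the question.

Should I see slow righting with ordinary thresholds, I will go to the ink records before touching the energy or doubting the filaments. The setting stays at 0.7 J.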